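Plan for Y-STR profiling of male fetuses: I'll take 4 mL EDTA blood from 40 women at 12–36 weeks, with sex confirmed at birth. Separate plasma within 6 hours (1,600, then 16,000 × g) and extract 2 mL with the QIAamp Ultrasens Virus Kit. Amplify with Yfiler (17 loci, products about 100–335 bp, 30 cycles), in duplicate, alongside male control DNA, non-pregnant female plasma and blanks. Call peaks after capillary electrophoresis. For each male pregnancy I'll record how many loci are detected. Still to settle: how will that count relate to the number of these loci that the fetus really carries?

I'll follow the DNA through the steps. EDTA inhibits nucleases and washes out during extraction, while prompt double spinning limits maternal DNA, so neither worries me. Extraction loses some material, though, and 2 mL of plasma holds only roughly tens to hundreds of Y copies, with just part entering each reaction. That is marginal for 30 cycles.

Then I reach the primers, which need both binding sites on one unbroken molecule. Fetal plasma DNA is already cut to around 145 bp, with little above 300 bp. Even a tenfold loss of usable template would cause dropout at this input, and I'd expect at least that for the longest targets. Intact male control DNA will amplify well and conceal the problem, while the negatives only check for spurious peaks.

So I expect the count to underestimate what the fetus carries, which is almost always all 17 loci. Short loci should appear most often, with those above roughly 200 bp frequently missing, especially early in pregnancy. Duplicates won't remove that size bias. I'd record absent peaks as undetected, never as deleted, compare profiles with newborn buccal DNA, and use shorter amplicons if fuller profiles matter.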